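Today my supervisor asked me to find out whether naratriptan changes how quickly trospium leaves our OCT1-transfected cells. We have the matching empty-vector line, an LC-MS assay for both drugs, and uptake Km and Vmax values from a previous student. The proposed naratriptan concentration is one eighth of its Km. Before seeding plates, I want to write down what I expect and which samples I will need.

My first instinct is to calculate S/(Km + S), get 11%, and predict a little trans-stimulation. But that number concerns only the outside of the membrane. Even at low occupancy, a second substrate can suppress efflux enough to roughly double retention in two minutes. My design has to be able to catch that.

First, I will estimate how much naratriptan gets in by multiplying Vmax by 0.11 and by time, then dividing by cell water. Assuming 6 µL/mg, every 60 pmol/min/mg of influx adds up to 10 µM per minute.

Next comes uptake, using 2 µM trospium with 20 µM naratriptan and then the reverse, in case the interaction is asymmetric. I will express inhibition as 100 × [1 − (treated − empty vector)/(untreated − empty vector)]. A zero would not tell me that efflux is unaffected.

I won't trim the percentages. Repeatable negatives mean enhanced accumulation and would put my provisional treated curve above buffer. I would confirm them over about 0.3 to 50 µM of each drug. Values beyond 100% could mean accelerated efflux.

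The washout matters most. I will preload for an hour, wash twice, add buffer with or without naratriptan, and report treated-to-buffer trospium ratios at 2, 5 and 10 minutes.

I also need wells at zero and 20 seconds, or I could miss the gap opening. For single exponentials, ln(ratio) = (k_buffer − k_treated) × t, so an early rise that flattens would make me change models.

Finally, I will repeat the washout in the empty-vector line and assay naratriptan in the lysates. As with any counterflow negative, only direct uptake can tell me whether it was transported.

I should hold the twofold expectation loosely. It comes from one other pair in overexpressing cells, and inhibition from within is unproven. Mine might stimulate or not interact, and low expression or dominant diffusion would weaken any effect.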